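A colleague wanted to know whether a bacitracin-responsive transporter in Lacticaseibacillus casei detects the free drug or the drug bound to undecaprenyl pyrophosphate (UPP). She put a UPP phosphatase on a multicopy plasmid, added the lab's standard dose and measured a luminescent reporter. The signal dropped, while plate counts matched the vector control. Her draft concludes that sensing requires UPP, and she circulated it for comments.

Such drops can arise from target loss or from general disturbance, since excess phosphatase can halve output in fully viable cells. Her result is therefore inconclusive. She should also delete the main UPP phosphatase, because accumulation may read more cleanly, then titrate bacitracin and an inducer that binds another target. After scaling each curve to its own range, she should compare half-maximal doses (EC50). A shift confined to bacitracin supports UPP dependence, whereas lower plateaus for both drugs suggest general disturbance. Experience varies between labs, so she should confirm any shift by complementation.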